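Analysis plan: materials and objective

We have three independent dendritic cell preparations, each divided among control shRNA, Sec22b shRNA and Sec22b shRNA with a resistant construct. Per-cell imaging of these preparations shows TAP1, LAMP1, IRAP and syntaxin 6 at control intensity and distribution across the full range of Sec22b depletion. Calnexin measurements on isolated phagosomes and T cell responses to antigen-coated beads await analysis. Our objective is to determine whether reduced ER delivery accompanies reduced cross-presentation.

We will use the standard comparison of knockdown, control and rescue. That comparison can mislead when Sec22b shRNA also strips cells of storage endosomes, which carry insulin-regulated aminopeptidase (IRAP) and syntaxin 6. ER and lysosome markers miss this change, and a shortage of IRAP is enough to accelerate phagosome maturation and lower cross-presentation. In our preparations, both endosome markers are normal even in the most depleted cells. That explanation is therefore unlikely, and no IRAP-knockout arm is needed.

For ER delivery, we will gate on single phagosomes, subtract the isotype control's median fluorescence from the calnexin median, and divide by the corresponding value for control shRNA. For presentation, we will subtract the response without antigen and normalize in the same way. Each preparation will count as one replicate, and all three will be plotted.

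If both measures fall with knockdown and recover with the resistant construct, we will report support for a contribution from Sec22b-dependent ER delivery. Failure to recover despite restored Sec22b will prompt a check for off-target effects.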